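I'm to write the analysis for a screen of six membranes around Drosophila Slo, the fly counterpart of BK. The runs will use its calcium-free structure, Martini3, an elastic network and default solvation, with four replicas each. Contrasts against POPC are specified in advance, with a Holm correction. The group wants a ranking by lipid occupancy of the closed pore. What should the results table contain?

False positives from multiple comparisons are the obvious worry, and the corrected contrasts cover them.

Less obviously, every row will inherit the same tethered conformation. If tethering keeps a cavity from settling into its proper state, the whole ranking shares the error, and no statistical test will reveal it.

Calcium-free BK dries in atomistic runs but can remain water-filled in Martini3, the network being a possible culprit. I can only suspect this of the fly channel. If it carries over, occupancies will be low, and I might rank membranes that a dry pore barely distinguishes.

The table therefore needs wet and dry columns, since hydration may set both the occupancy and the differences. I'll request the extra runs now: cavity water removed, a water-only exclusion sphere tuned from a radius of 1.1 nm, and matching 1 kJ/mol/nm² backbone restraints in both sets. Each entry will list water, headgroup beads, tail beads and distinct lipids, with replica errors. I'll compute contrasts within each column, and give a ranking only where they support one.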